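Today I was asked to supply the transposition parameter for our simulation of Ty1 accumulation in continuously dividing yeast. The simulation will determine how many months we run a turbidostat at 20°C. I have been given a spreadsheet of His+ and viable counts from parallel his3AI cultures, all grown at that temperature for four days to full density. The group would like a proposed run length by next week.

Ordinarily I would fit a fluctuation model to these counts, but that treats His+ frequency as a lasting record. Early stationary cultures can give apparent rates about sixfold below growing ones, so I could badly overestimate the run length.

I will remeasure, growing independent cultures at 20°C from 5,000 cells/mL through eleven doublings each and confirming that they remain exponential. I will plate directly, because regrowth also depletes the His+ fraction. The simulation gets that estimate, marked as an apparent reporter rate. Our background's bias is unknown, so I will check a second density too.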